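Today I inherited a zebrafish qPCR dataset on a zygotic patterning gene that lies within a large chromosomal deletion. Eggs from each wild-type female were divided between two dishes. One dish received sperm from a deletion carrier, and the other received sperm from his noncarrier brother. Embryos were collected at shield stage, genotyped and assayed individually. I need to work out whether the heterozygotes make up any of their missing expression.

Could the eggs differ between my groups? That would worry me if the mothers carried the deletion, since a reduced dose of many genes during oogenesis can raise zygotic expression and inflate apparent compensation. Here the same wild-type females supplied both dishes, and the deletion arrived by sperm, so maternal genotype is already matched.

I will use the standard calculation. On a linear scale, R is mean heterozygote expression over mean two-copy expression, and the recovered fraction is 2R − 1. I will attach a bootstrap interval and report it.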